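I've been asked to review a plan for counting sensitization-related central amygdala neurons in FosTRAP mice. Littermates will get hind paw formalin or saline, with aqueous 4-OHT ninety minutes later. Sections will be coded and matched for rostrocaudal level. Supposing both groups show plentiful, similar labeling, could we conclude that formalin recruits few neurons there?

Counting bias is the obvious worry, but the sections are coded. I'm more troubled that our sole reference is an experience in its own right. When a control pushes the readout the same way as the treatment, a real effect can vanish. Detachment research has this problem, since a supposedly neutral video, watched alone in dim light, itself leaves people feeling detached.

Our equivalent is restraint and a needle. Both activate the central amygdala, and early 4-OHT would catch the lingering CreER. Similar counts could therefore make us dismiss a real formalin population.

I'll recommend choosing the delay for separation from saline. Saline labeling is still high at two hours but near baseline at five, whereas formalin labeling lasts. That evidence is preliminary, so we should try both delays with a 4-OHT-only group, expecting to adopt five hours. I'd interpret a null only once saline matches that baseline.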